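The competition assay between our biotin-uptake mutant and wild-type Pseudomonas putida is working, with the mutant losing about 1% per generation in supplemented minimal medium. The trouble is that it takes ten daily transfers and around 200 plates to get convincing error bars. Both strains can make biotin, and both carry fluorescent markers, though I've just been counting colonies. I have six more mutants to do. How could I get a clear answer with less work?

Switch to flow cytometry, since your strains are already labelled. Counting 200 colonies gives an error of about 0.14 in the natural log ratio, equivalent to fourteen generations of your effect. Counting 50,000 cells cuts that to about 0.01, so you can shorten the experiment and drop the plates.

1. Run each strain alone and a known 1:1 mixture to set gates. Trigger on side scatter, and dilute enough that events positive for both colours are rare.
2. Precondition the strains separately in the assay medium, then mix 1:1, with four to six independent cultures per mutant.
3. Transfer at 1:1,000 daily for three or four days, giving about ten generations per day. Check that cultures reach full density, and compare once with your current dilution, since the time spent in each growth phase can alter fitness. Over 30 generations, a 1% cost takes the mutant from 50% to about 43%, which is easily measured.
4. Sample at the start and at every transfer, always at the same growth stage. Fit ln(mutant/wild type) against generations for each culture, and calculate error bars from the replicate slopes.
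5. Include wild type against wild type with the two markers, and swap colours if you can, because a marker alone can cost 1%.

All six mutants, the control and your original mutant as a benchmark fit in one deep-well plate. Use about 0.5 mL per well, a breathable seal and fast shaking, as P. putida needs plenty of oxygen.

A different temperature might also enlarge the effect. In Staphylococcus aureus, which also makes biotin, supplying it can speed growth in cooler conditions while doing little at the optimum. This is unsettled and may not hold for P. putida, so check first by growing washed wild type with and without biotin at about 22, 30 and 35°C. If the gap widens, try your original competition at that temperature, allowing longer between transfers if needed, and report the cost as specific to it.

Without a cytometer, read both colours in a plate reader against known mixtures. It is less precise, so keep the longer run, and watch for pyoverdine background in blue and green channels. Alternatively, plate only the first and last days and count fluorescent colonies from photographs.

If you only need to establish whether each gene contributes to uptake, deleting bioB and supplying limiting biotin could give an overnight growth difference, though that requires new strains and no longer measures the natural fitness cost.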